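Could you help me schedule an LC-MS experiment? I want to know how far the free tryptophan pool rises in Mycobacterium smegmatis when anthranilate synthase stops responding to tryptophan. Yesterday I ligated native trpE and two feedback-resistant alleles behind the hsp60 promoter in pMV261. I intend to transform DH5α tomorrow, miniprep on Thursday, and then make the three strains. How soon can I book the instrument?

Book once the strains are verified, and change tomorrow's transformation. Because hsp60 works in E. coli, the deregulated alleles may yield no correct DH5α clones even if native trpE clones easily. Toxicity is the likely, though unproven, reason, and neither LB nor omitting the partner subunit assures protection. Desalt the mutant ligations, electroporate them straight into M. smegmatis, and plate everything on kanamycin. Allow three to five days for colonies, plus time for junction PCR and sequencing of amplicons covering the promoter and whole insert. Then grow your LC-MS cultures.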